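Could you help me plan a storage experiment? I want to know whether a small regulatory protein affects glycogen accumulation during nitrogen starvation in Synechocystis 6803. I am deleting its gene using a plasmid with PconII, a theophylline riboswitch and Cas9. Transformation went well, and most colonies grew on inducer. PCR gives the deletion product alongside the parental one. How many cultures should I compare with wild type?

Measuring now could falsely suggest that the protein does nothing, because intact gene copies can mask the deletion. Your weak promoter probably supplies too little induced Cas9 for about twenty chromosomes. Rebuild with Ptrc, its 5′ UTR and constant region, plus riboswitch B, which combines adequate output with low leak. Switch C is weak and still leaks. Include PnrsB driving LVA-tagged MazF. Select uninduced, edit on 0.25 mM theophylline, confirm that the parental band is gone, and cure on nickel. Then assay glycogen in at least three independent clones.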